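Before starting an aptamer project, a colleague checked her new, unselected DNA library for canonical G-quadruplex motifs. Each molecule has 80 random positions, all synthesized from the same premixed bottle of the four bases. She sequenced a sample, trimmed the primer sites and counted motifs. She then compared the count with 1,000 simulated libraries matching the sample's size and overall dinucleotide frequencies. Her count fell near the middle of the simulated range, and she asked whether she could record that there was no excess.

Libraries like this arise by adding one base at a time, with roughly the same odds at each step. Genomes, especially those low in GC, can instead contain G-rich patches a kilobase or more long. Pooled randomization erases such patches and predicts too few motifs, so enrichment there must be tested within 1-kb windows. Here, one mixture supplied every position, and the simulations already reproduce the G-rich stretches that turn up by chance. Her pooled comparison is appropriate. She can record that no excess was detected and start the project.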